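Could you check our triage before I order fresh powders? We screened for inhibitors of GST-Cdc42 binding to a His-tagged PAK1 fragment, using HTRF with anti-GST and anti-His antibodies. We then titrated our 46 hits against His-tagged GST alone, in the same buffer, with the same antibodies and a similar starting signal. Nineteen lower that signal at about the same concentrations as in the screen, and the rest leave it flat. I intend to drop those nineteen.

Go ahead and drop them. Activity in a counter-screen is ambiguous when the protein carrying both tags is one of the partners or a close relative, because a real binder could then lower the signal too. Your control is His-tagged GST, which contains neither Cdc42 nor PAK1. Inhibition there at comparable concentrations points to interference with the tags, antibodies or readout, and you need no further control to reject it. Take the other 27 into binding measurements with GST-free protein, then check disruption of the native complex by co-immunoprecipitation.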